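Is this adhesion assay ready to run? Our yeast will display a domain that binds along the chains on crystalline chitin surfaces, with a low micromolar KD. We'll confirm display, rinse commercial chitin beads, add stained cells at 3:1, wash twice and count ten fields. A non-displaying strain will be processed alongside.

**Best answer:** Nonspecific sticking is the obvious worry, and your control strain covers it. The plan also resembles assays in which an inaccessible site produces a false negative. In fly larvae, fixing before staining can make the protein Basigin undetectable in the epidermis, possibly by concealing the antibody's site.

For that to matter, the required site must be hard to reach. Lectins confined to non-reducing GlcNAc ends apparently have this trouble on untreated chitin beads, where ends are few and may be buried. They call for partial chitinase digestion, with untreated beads for comparison.

Your domain needs no ends, however. It binds the sides of chains, which make up the bead's exposed surface. Wash out the storage solution, use the beads undigested, and run the assay as written.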